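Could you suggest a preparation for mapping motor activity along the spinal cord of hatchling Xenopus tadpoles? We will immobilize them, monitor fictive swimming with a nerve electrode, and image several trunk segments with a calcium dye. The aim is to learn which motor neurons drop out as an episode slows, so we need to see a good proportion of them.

A cell appears in such a map only if it has taken up dye, so loading decides which neurons you can follow. In the midbody of 4–6-day zebrafish, most motor neurons load from a bath over skinned, intact muscle. That is a reason to try the same in tadpoles before taking on the fiddly work of uncovering nerves.

Make up 50 µg of Rhod-2 AM in 20 µL of 1:4 Pluronic F-127:DMSO, then dilute 1:50 in your saline. Anesthetize a few tadpoles whose motor neurons carry an independent green label, skin both sides of the midtrunk, incubate for an hour, and wash extensively. Score overlap by confocal across about three hemisegments. In zebrafish, approximately 85% of marked cells load and 5% of loaded cells are unmarked.

Rhod-2 only stands in for Calcium Green-1 AM, the dye you would record with, whose selectivity could differ. If your counts stay poor after trying fresh dye and adjusting the skinning and wash, use a genetically targeted indicator. If they approach the fish values, keep the muscle and move to Calcium Green-1.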